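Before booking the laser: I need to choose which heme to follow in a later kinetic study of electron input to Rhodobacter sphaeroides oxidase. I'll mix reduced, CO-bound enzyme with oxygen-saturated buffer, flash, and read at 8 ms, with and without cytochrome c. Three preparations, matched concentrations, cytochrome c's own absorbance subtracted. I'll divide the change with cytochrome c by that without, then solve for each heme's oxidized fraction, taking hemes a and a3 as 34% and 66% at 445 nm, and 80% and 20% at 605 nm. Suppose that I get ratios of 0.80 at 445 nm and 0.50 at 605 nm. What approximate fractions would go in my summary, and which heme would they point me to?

Let x and y be the oxidized fractions of hemes a and a3. The equations are 0.34x + 0.66y = 0.80 and 0.80x + 0.20y = 0.50, giving x ≈ 0.37 and y ≈ 1.02.

The spectral weights do not cancel in the ratios, and they depend on the coefficients and on measuring from the reduced, CO-free level just after the flash. Using 45:55 at 445 nm gives x ≈ 0.33 and y ≈ 1.19. The impossible excess over one suggests that those weights fit less well, but the assignment is unchanged. Reversing it would require heme a to contribute more at 445 nm than at 605 nm, which is implausible.

The division also assumes that the sample without cytochrome c is fully oxidized at 8 ms. Oxidation takes roughly a millisecond or two, so any shortfall should be small. It would slightly rescale the fractions without switching hemes, while matched concentrations and the cytochrome c subtraction cover the main differences between samples.

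The summary should give heme a as roughly 35–40% oxidized and heme a3 as essentially fully oxidized, relative to the control. Heme a, about 60–65% reduced, is the one to follow, preferably at 605 nm.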